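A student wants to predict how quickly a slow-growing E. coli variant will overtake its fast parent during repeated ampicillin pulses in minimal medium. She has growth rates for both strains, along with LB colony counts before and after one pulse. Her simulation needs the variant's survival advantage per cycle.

Plate survival equals true survival S times the probability r that a survivor forms a colony. The measured advantage is therefore (S_slow/S_fast) × (r_slow/r_fast). Wall damage can make r_fast tens of times smaller, an error compounded every cycle.

Avoid plating losses by diluting washed cells tenfold, in replicate, in their drug-free treatment medium. A well holding v mL of sample eventually grows with probability 1 − exp(−λv). With p of n wells positive per dilution, maximizing likelihood gives Σ[pv/(1 − exp(−λv))] = Σnv. Solve for λ, the most probable number per mL, and simulate with S = λ_after/λ_before. Because r is poorly known, check each strain against parallel plates.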